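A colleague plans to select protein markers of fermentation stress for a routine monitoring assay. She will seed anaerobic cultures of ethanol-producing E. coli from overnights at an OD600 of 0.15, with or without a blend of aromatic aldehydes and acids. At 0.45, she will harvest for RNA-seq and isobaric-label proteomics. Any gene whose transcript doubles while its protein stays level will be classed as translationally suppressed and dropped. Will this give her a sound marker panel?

The rejection rule needs changing. Her harvest falls at about 1.6 doublings, when a third of the biomass still comes from the inoculum. Transcripts are renewed in minutes, but most proteins decline only as growth dilutes them. Most genes will agree anyway. However, frmA and sulfur assimilation transcripts rise at this stage while their proteins are high in both conditions, and she would drop them.

The likelier account is that the control starts out stocked with these proteins, given that untreated cells express the genes more strongly than treated cells in stationary phase. The runner-up is that overnights never reach that state and the proteins simply respond faintly or late to their mRNA. She should proceed as follows.

1. Freeze samples of both inocula, and keep the early harvest as a reading of current transcript levels.
2. Harvest again above an OD600 of 0.75, which is past fivefold growth. That boundary is approximate, and the growth phase should be recorded in case it has changed. Overall agreement improves by then, although sulfur assimilation genes are among those that still disagree.
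3. Inspect abundance alongside ratios, since a flat ratio can conceal plenty of protein in both cultures.
4. Allow for the compression of isobaric ratios by standardizing RNA and protein log ratios separately. Within each set, subtract the mean and divide by the standard deviation.
5. Measure one or two discordant proteins in both inocula with a targeted assay.
6. Compare their RNA and protein at 1.6 doublings in cultures seeded from overnights and from precultures kept in prolonged exponential growth. Switch precultures if the control overnight is rich in the proteins and exponential seeding closes the gap.

Altered translation or turnover becomes a fair reading only if starting levels, compression and lag cannot cover the mismatch. She should list early mismatches as induced transcripts with no detectable protein difference at 1.6 doublings, and postpone selecting the panel until she has the later harvest.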